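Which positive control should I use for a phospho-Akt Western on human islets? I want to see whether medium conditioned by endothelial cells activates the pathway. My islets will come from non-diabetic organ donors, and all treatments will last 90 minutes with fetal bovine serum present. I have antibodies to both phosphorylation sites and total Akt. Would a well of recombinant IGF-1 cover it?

First run four conditions side by side for 90 minutes: vehicle, IGF-1, the insulin sensitizer MSDC-0160, and IGF-1 plus MSDC-0160. In islets like yours, IGF-1 by itself can leave Thr308 and Ser473 close to baseline, whereas the two agents together raise both. A lone IGF-1 well could send you troubleshooting a perfectly good Western. Not every lab gets the same result, which is why you should see what your islets do.

Here is a workable protocol.

1. Let the islets recover overnight at 37°C in CMRL-1066 containing 10% serum and 5.6 mM glucose.
2. Pick 150 per condition into 1 mL of medium with serum and 5 mM glucose.
3. Apply the four treatments, piloting doses for a rise at both Akt sites. MSDC-0160 lowers phospho-S6, but don't choose doses on that.
4. Sonicate in lysis buffer containing protease and phosphatase inhibitors.
5. Express phospho-Akt relative to total Akt, compare within the donor, and repeat in several donors.
6. Check that pretreating with the PI3K inhibitor LY294002 eliminates the rise. This tells you about PI3K, and nothing about mTOR.

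Don't add lithium to the control, since it blocks the Ser473 increase in 24-hour cultures.

Nobody knows why IGF-1 can fall flat. Feedback from mTOR/S6K1 is one candidate. Alternatively, serum and secreted insulin may already be stimulating the pathway, or an early peak may have passed. So also try a short IGF-1 pulse on serum-starved islets, with a matching vehicle, to find out whether that works for you.

If you see no rise with either IGF-1 or the mixture, test your ligand and Western on cells known to respond. If IGF-1 works reproducibly by itself, keep it for those conditions. If only the mixture works, run the mixture beside your conditioned medium.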